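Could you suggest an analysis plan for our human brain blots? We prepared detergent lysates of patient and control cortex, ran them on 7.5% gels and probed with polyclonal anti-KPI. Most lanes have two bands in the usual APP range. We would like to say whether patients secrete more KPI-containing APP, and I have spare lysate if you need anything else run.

Use the spare lysate to overlay anti-KPI with cleavage-specific anti-sAPPα, and run anti-sAPPβ beside it. Quantify only the KPI band matching the upper sAPPα band. Avoid summing the pair, because cortex can yield a band near 100 kDa that neither fragment antibody recognises, possibly immature APP or APLP2. Evidence for this is sparse, so let your overlay confirm it.

Describe the result as pooled APP-KPI, since your lysates retain full-length APP that can migrate there too. Claim greater secretion only if the upper cleavage-specific signal also rises.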